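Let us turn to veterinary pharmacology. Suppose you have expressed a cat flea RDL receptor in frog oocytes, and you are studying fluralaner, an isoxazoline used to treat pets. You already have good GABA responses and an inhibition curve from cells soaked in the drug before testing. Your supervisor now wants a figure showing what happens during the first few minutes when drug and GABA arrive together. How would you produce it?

You have to record it, because even the direction of the first response is uncertain. It is tempting to draw a gradual slide from control toward the level on your inhibition curve. Yet an allosteric antagonist can potentiate before it inhibits. When lotilaner and low GABA reach unexposed fruit fly RDL together, the first peak grows by about a third, and later peaks are about a third below control. A preincubation curve conceals that increase and predicts too much early block.

Does fluralaner do this at a flea receptor? The evidence is too narrow to say, so we design an experiment that could show either outcome.

First, establish this receptor's own GABA curve, and pick a concentration no higher than about EC10. You want little desensitization and plenty of headroom.

Second, take a cell with no history of drug exposure. Apply GABA for 30 seconds, five times, at one-minute intervals, and make sure the responses are stable.

Third, keep that timing and introduce fluralaner simultaneously with GABA for two to five pulses. Each cell gives you only one first encounter, so let no drug leak in early.

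Fourth, measure the peak and the end of each pulse. Your result is one hundred times the test current divided by the equivalent current in the final control. Plot every pulse individually. If you average an enhanced response with an inhibited one, you may see nothing at all.

Fifth, repeat with an open-channel blocker known to work on your receptor, which should inhibit within the first pulse. Also run an inactive enantiomer, which should stay within roughly ten percent of control. Confirm its chiral purity, since active traces count at high doses.

Sixth, keep potency as a separate measurement in other cells, using about 75 seconds of preincubation per concentration and GABA near EC50.

If you do find an overshoot, it describes your oocytes under these conditions. It does not establish that one occurs in a flea on a treated cat.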